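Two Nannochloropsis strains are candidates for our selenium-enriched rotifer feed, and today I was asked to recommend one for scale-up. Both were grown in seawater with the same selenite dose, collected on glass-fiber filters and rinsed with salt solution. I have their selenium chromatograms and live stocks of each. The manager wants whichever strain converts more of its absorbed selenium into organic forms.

I can't rank them yet. Filters can hold back selenite, and salt solution can leave more attached to the cells. A strain with a stickier surface would look like a poor converter even if its metabolism were identical.

I'll regrow both and harvest by centrifugation (5,700 × g, 20 minutes, 4 °C). What matters most is following that with three washes, all containing 25 mM sodium phosphate, which probably competes selenite off the surface. The base is chilled 0.6 M NaCl plus 2.4 mM NaHCO₃, with a final pH of 7.5 and no calcium or magnesium. Each resuspension ends with 10 cold minutes at 3,800 × g, and I'll snap-freeze the final pellets.

I can't assume the recipe transfers to these strains. For each, I'll compare extracts after one, two and three washes against phosphate-free counterparts. Once selenite per cell stops declining and the organic peaks remain intact, I can compare organic shares and make my recommendation, noting that the residual selenite's location is unproven.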